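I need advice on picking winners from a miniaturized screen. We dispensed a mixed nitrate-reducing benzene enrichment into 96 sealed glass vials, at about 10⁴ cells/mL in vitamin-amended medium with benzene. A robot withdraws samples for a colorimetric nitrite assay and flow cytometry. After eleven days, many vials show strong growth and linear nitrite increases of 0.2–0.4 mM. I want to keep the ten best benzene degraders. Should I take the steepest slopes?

Keep all the vials for now. Those slopes probably rank growth on medium additives, with little or no benzene consumed. At this dilution, nondegraders can flourish first, and benzene use tends to come with slower nitrite production, so your rule could discard the vials you want. Continue incubating and rank by headspace benzene loss relative to uninoculated vials. Treat a slackening nitrite slope as a prompt to measure benzene. Vitamins are the suspected early fuel, though unproven, so add vials lacking benzene and others lacking vitamins to check.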